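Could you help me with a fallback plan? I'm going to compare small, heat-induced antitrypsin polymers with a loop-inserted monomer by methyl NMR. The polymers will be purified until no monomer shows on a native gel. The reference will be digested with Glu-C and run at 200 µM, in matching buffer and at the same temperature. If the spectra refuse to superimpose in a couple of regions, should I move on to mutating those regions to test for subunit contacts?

Leftover native protein is the obvious suspect when polymer peaks turn up in unexpected places, but your purification deals with that.

Consider instead that your two samples reach the inserted state by different routes, one by heating and one by cutting. A comparison like this assumes that the route to the control leaves no trace. When it does leave one, the discrepancy is perfectly real and survives every repeat, yet it tells you nothing about the material under study.

Glu-C leaves such a trace. It opens the loop between P5 and P4, and the strand that slides into sheet A stops four residues early. Methyls in two groups near the foot of the sheet are displaced by up to roughly 0.3 ppm. They look persuasively like contact sites, and you might make a whole panel of mutants to explain a property of your control.

So your next sample should be a monomer cut at P1–P1′ by chymotrypsin, whose full-length strand gives a nearly perfect match to heat-induced polymer. The yield is poor, since antitrypsin traps the enzyme covalently, but you can recover enough for a two-dimensional spectrum. Try a small digest first, with a 1.5-fold molar excess of antitrypsin over bovine chymotrypsin, overnight at 37 °C. Stop it with serine protease inhibitors and separate the cleaved protein from complex and intact monomer by anion exchange. Then compare the polymer with both references, watching valines 145, 173, 311 and 321. Consider mutants only where a difference persists against the chymotrypsin product.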